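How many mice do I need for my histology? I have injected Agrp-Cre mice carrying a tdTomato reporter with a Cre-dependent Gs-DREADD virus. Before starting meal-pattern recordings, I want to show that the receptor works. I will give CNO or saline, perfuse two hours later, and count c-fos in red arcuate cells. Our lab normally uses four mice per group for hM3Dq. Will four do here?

**Best answer:** You could end up declaring a working receptor dead. In AgRP neurons, Gs activation can phosphorylate CREB and drive days of feeding with no detectable rise in c-fos. Your hM3Dq expectation could be tens of percentage points too high, and extra mice will not rescue a difference near zero.

Stain for phosphorylated CREB (pCREB) instead, and score each mouse as 100 × pCREB-positive red cells / all red cells. Give CNO at 1 mg/kg intraperitoneally and keep your two-hour interval. Work with fed animals early in the light phase, because fasting raises pCREB. Compare against receptor-expressing mice given saline and reporter-only mice given CNO, with a separate group fasted for 20 hours to prove the stain.

Get the pCREB difference Δ and between-mouse standard deviation σ from a pilot. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05.

The evidence covers few animals and conditions, so check c-fos as a secondary marker with a Gq positive control. Never drop a mouse for lacking it.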